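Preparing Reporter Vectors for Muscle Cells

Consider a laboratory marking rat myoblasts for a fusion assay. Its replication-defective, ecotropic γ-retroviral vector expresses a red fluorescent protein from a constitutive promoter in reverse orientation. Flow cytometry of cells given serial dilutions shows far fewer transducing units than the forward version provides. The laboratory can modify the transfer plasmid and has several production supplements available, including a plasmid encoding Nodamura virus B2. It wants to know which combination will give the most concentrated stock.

The titer of a reverse-oriented vector is depressed by double-stranded RNA, formed when genome and cassette transcripts meet in the producer cell. B2 recovers part of this loss, while early termination of the cassette transcript recovers more. The gains do not add. Once duplex formation has been prevented, B2 can reduce γ-retroviral yield, so the default is termination alone.

1. Select a backbone whose packaging signal is not flanked by splice sites, which could cause missplicing.
2. Insert a genome-sense intron bearing an antisense polyadenylation signal 10–30 nucleotides downstream of the internal promoter's start site. Trim the signal so that genomic transcription passes through. The intron is removed before packaging, restoring expression in the myoblasts.
3. Transfect the transfer, packaging and envelope plasmids, omitting B2. Keep that supplement for reversed cassettes without the intron.
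4. Inspect the producers. Very little red fluorescence is the intended outcome, even with a strong promoter.
5. Choose a dilution giving fewer than 20% positive cells. Multiply the positive fraction by the number seeded and divide by the supernatant volume in mL to obtain transducing units per mL.
6. Compare the brightness of positive cells with an intron-free control. Equal intensity indicates efficient splicing.
7. Evaluate each proposed supplement separately in three or more paired preparations, equalizing DNA with empty plasmid.

The last step matters because support for the B2 penalty is limited to ecotropic γ-retroviral production, and its size may vary. B2 might obstruct packaging by binding structured regions of the genome, but this has not been demonstrated.

A persistently weak stock should prompt a search for competing splice sites. Changing the envelope to VSV-G introduces another suspect, since particles that have lost the intron can then enter the producers and may regenerate double-stranded RNA.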